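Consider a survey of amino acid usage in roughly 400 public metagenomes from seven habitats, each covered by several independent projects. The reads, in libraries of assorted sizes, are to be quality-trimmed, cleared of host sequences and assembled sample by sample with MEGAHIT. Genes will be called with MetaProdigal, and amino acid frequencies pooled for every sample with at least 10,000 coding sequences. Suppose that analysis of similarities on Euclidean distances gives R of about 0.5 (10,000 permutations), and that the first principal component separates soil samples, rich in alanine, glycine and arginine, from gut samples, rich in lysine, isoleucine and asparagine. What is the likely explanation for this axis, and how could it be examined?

The likely explanation is genomic GC content. Alanine (GCN), glycine (GGN) and most arginine codons (CGN) are GC-rich, whereas lysine (AAA, AAG), isoleucine (ATT, ATC, ATA) and asparagine (AAT, AAC) have AT-rich codons. Soils contain many high-GC Actinobacteria and Proteobacteria, while guts are dominated by lower-GC Firmicutes and Bacteroidetes. An R of about 0.5 indicates clear habitat structure with some overlap.

Unequal sequencing depth might seem able to produce this pattern, since shallow libraries assemble mainly the abundant organisms and deeper ones add rarer members. However, 10,000 coding sequences supply roughly a million residues or more, so counting noise is negligible. To create the axis, depth would have to track habitat across independent projects and shift the recovered genes by something like the soil–gut difference in GC content, roughly 10–20 percentage points. Extra depth mostly adds further soil organisms to soil assemblies and gut organisms to gut assemblies. It can move individual samples and add scatter, but is very unlikely to produce a contrast of that size.

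The GC explanation can be examined by calculating coding GC content for each sample and plotting it against the first principal component, expecting a strong correlation both across and within habitats. GC content at fourfold-degenerate sites is particularly informative, because changes there do not alter the protein, which avoids circularity. Amino acid loadings should also follow the GC content of their codons. Taxonomic assignment of the genes would show which lineages carry the difference. Finally, regressing amino acid frequencies on synonymous-site GC and repeating the ordination and ANOSIM on the residuals would reveal how much habitat structure remains.

The axis is best read as a real difference in community base composition, reflected in the encoded proteins. Any case for habitat-specific selection on amino acids would rest on what remains after GC content and ancestry are accounted for.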